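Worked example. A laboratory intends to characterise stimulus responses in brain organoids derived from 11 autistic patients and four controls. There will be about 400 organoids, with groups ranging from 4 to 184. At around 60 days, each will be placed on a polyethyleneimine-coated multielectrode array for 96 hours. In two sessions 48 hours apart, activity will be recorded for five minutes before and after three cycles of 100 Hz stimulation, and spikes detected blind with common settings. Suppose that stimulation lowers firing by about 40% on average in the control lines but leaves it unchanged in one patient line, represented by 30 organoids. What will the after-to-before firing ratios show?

We start at the surface. Polyethyleneimine promotes adhesion, but as a polycation it can also damage membranes if free polymer remains. A rinsed coating leaves little, and each organoid is its own reference. To distort our ratio, the coating would have to change firing substantially within minutes, whereas attachment and any toxicity develop over hours to days.

Next come the electrodes, which both stimulate and record. Pulses can polarise them and leave transients that mask or mimic spikes. Those usually settle within milliseconds to seconds, a small part of five minutes, and the same hardware serves every line. Likewise, any cooling or pH drift in the medium is shared and should be small under ordinary environmental control.

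Then we have the common detection threshold. If the patient organoids were almost silent, we would be dividing noise by noise and getting one regardless of their response. That requires false detections to dominate the counts, which nothing here suggests, and baseline rates and waveforms would reveal it.

We should therefore see ratios averaging about 0.6 in controls and about 1.0 in the patient line, with the most scatter among sparsely firing organoids. Thirty organoids should resolve that difference, although it describes this line rather than autism generally.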